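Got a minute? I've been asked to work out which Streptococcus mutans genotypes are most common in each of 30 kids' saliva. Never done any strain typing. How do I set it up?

I'd culture each sample, fingerprint about ten colonies per child by AP-PCR, then run MLST on one representative of each pattern. Fingerprinting cheaply sorts isolates within a child, while sequence types compare reliably between children.

With ethics approval and parental consent in place, collect about 1 ml of saliva at least an hour after eating or brushing, and record recent antibiotics. Keep it on ice and plate the same day. Vortex, then spread 100 µl of neat to 1:10,000 dilutions on mitis salivarius agar with 0.2 U/ml bacitracin and 20% total sucrose. Incubate for 48 to 72 hours at 37°C in 5% CO2. Some children will be negative.

Pick randomly among plausible colonies, restreak, and freeze in 20% glycerol at -80°C. Extract DNA using a Gram-positive kit with lysozyme, and confirm the species by gtfB PCR, since S. sobrinus also grows. Run AP-PCR with primer OPA-02, keeping each child's isolates together on a 1.5% gel with UA159 as a control.

Report each genotype's share within each child and how many children carry it. Ten colonies usually reveal a clearly dominant type, but you need about 30 for a 95% chance of catching one present at 10%. If you're also studying transmission, replace MLST with genome sequencing.

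Pilot three children first, with duplicate extractions to check that patterns repeat.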